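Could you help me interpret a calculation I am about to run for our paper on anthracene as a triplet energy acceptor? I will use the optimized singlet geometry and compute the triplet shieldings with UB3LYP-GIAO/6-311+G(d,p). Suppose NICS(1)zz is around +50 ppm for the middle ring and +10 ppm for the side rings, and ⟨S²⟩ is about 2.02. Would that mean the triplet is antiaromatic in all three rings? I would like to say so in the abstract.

Writing "all three rings are antiaromatic" would present one method's label for the side rings as settled. They are weakly antiaromatic with UB3LYP, nonaromatic with full π-space CASSCF and weakly aromatic with UHF. UB3LYP runs some 10–30 ppm more positive than CASSCF in this state, and a good ⟨S²⟩ does not remove that difference. The middle ring is antiaromatic with all three.

I suggest this plan.

1. Add UHF-GIAO at the same geometry and basis, and report both NICS(1)zz values. Opposite signs or a value near zero mean that the label is method-dependent.
2. Read isotropic NICS(1) for the side rings. Expect UB3LYP to indicate nonaromatic by that index.
3. If you have the resources, run state-optimized CASSCF(14,14)-GIAO/6-311G(d) in Dalton, taking only the orbital contribution to the shielding. Repeat the other two methods in that basis.
4. Offer CASSCF as a third opinion. It omits dynamic correlation and might be too low, just as UB3LYP might be too high.

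In the abstract, say that the middle ring is antiaromatic and that the side rings' label depends on the method.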